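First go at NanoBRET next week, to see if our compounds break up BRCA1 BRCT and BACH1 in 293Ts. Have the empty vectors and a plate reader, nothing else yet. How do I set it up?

Start cloning and ordering now, as constructs will probably take up next week. You need both cDNAs, transfection reagent, white tissue culture plates, phenol red-free Opti-MEM and the NanoBRET detection kit with HaloTag 618 ligand and substrate. First check that your reader measures filtered luminescence near 460 nm and above 600 nm.

Fuse the tandem BRCT domains (roughly residues 1646 to 1863, plus a nuclear localisation signal) to NanoLuc, and BACH1 to HaloTag. Order BRIP1/FANCJ, since the gene called BACH1 is an unrelated transcription factor. Make S990A as your negative control, because binding requires phosphorylated Ser990. Try both tag positions, and swap donor and acceptor if the window is poor.

Transfect six-well cultures with 2 µg HaloTag plasmid and 0.2 or 0.02 µg NanoLuc plasmid. Next day, replate 20,000 cells per well of a 96-well plate in Opti-MEM with 4% serum, with or without 100 nM ligand. The following day, add substrate and read within ten minutes. Divide acceptor by donor, subtract the no-ligand ratio and multiply by 1,000 for milliBRET units.

Once wild type clearly exceeds S990A, test compounds in triplicate at about 0.1 to 50 µM for four to six hours with matched DMSO, treating S990A as full inhibition. Watch raw donor counts, since a drop suggests toxicity or luciferase interference.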